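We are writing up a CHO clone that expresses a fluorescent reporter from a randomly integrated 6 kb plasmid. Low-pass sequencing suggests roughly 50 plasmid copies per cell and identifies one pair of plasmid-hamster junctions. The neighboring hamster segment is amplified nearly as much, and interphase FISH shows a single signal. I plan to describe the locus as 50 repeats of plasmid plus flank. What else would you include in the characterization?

I would measure how many of the 50 actually alternate with hamster DNA. Plasmids often integrate as concatemers, whose two host junctions can vanish in low-pass data. One could coexist with your locus despite the single signal and similar depths. This reasoning comes from integrated HPV, and I cannot say how often it applies in CHO, so test your sequenced passage.

Digest genomic DNA with an enzyme that cuts the plasmid once and blot with a plasmid probe. Head-to-tail copies run at 6 kb, while your breakpoints predict the bands from alternating units. Include a noncutter to look for free plasmid. Then calculate alternating copies as 50 × junction-band signal / total signal.

Confirm this on combed, counterstained DNA, labeling plasmid and flank in different colors. Classify around a hundred plasmid-bearing fibers, keeping those with no hamster probe signal. Count spots in alternating tracts. For solid tracts, multiply length by your calibration, usually 2 kb/µm, and divide by 6 kb. Breakage makes the highest counts most informative. Report each arrangement separately, without treating fiber percentages as copy percentages.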